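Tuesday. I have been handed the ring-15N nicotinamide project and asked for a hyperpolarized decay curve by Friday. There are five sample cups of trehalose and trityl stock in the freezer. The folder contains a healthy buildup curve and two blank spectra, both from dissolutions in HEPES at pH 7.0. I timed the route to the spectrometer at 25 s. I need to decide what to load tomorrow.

I suspect the polarization died in the corridor, where a neutral sample lasts only seconds. My instinct is D2O, but that will not rescue it, and in base it reduces both T1 and polarization. Nor can I trust the low pKa, since the lifetime keeps gaining up to about pH 13. I will load ordinary water with roughly 0.15 M NaOH, confirm pH 12–13 after dissolution, and acquire directly, skipping protective additives and the carrier magnet. Reports from other labs are mixed, so I will save one cup for a neutral control.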